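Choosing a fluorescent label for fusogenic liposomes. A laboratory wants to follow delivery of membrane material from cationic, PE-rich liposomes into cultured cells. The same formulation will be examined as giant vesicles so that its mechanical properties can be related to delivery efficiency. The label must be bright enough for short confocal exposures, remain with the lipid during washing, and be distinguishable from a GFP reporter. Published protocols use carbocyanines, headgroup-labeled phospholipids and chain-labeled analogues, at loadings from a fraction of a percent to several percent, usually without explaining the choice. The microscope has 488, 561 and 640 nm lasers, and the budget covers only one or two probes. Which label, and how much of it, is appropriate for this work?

DiD at about 0.5 mol% is a good starting choice. It is bright under the 640 nm laser, well separated from GFP, and stays with the lipid during washing.

The complication is that the dye can be an active ingredient. Fusogenic DOPE/DOTAP formulations often contain around 5 mol% aromatic dye to promote fusion, so a tracer amount may shift uptake toward endocytosis. High loadings can also self-quench and alter mechanics. Compare 0.5, 2 and 5 mol%, then use the lowest loading that delivers well in both the cell and mechanical experiments.

Near 5 mol%, electroform DOPE/DOTAP at about 3 °C, then image at room temperature. Carbocyanines and headgroup labels promote nonlamellar structures from about 20 °C upward, which probably keeps the bilayers from separating. For other compositions, compare cold and room-temperature swelling. If giant vesicles still will not form, measurements at lower loading are only a proxy.

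The alternatives suit different needs.

- Rhodamine-PE, at 0.2 to 1 mol% with 561 nm excitation, is the best second purchase. It follows phospholipid more faithfully and checks whether results depend on the dye.
- DiI is a good substitute if the far-red channel is needed for something else.
- DiR suits replication of an established fusogenic recipe, but 640 nm excites it poorly.

Avoid NBD and green BODIPY analogues, which overlap with GFP. Add the probe to the lipids in solvent before drying, and image live cells within about 15 minutes of delivery. Even plasma membrane staining supports fusion, whereas puncta suggest adhering or endocytosed liposomes.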